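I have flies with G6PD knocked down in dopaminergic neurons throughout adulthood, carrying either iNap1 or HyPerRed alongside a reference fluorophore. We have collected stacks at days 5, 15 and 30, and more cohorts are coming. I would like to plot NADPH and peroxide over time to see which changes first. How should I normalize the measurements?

Ordinarily you would divide by the reference and then by age-matched controls, but that yields a number even when the sensor no longer works. Sustained redox impairment may darken both reporters disproportionately in knockdowns. Support for this is only qualitative, so test it in your coming cohorts.

First, compare raw signals with sensorless tissue. Be suspicious if HyPerRed and 405 nm-excited iNap1 fall together, since oxidation should separate them.

Second, test responsiveness in every genotype on each imaging day. Adapt the conditions for permeabilized larval tissue: 100 µM cumene hydroperoxide then 40 µM NADPH for iNap1, and 600 µM peroxide then 10 mM pyruvate for HyPerRed. Plot only ages where all groups are visible and respond, and give counts of unmeasurable brains by genotype.

Third, normalize valid sensor-to-reference ratios as (Rbaseline − Rmin)/(Rmax − Rmin). Values near one suggest saturation, and pH needs its own check.

Finally, measure 4-hydroxynonenal relative to N-cadherin in a defined region of fixed day 30 brains. This supplies a late damage endpoint, although it cannot extend either concentration curve.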